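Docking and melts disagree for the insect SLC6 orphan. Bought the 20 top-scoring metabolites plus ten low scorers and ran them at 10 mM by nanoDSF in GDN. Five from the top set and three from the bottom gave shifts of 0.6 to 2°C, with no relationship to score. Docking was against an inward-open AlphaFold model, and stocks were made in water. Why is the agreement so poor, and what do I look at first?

Poor agreement is normal here, because docking scores rank small polar metabolites badly and Tm shifts don't measure affinity directly. Five of 20 against three of ten shows no enrichment, but the melts may contain artefacts too, so check the pH of your samples first.

I'd work through these in order.

1. The stocks may be changing the conditions. Free acids, bases and hydrochlorides at 10 mM can overwhelm a dilute buffer and easily move Tm by this much. Mix each hit with buffer as in the assay and measure the pH. Remake stocks at 100 mM in assay buffer, readjust the pH, and use 50 to 100 mM buffer. Match sodium and chloride in the controls, since both can stabilise SLC6 proteins.

2. The model is probably in the wrong state. Inward-open is the release conformation, with a disrupted substrate site, and AlphaFold models normally lack the ions that help form it. Rebuild on outward-open or occluded templates, such as Drosophila DAT or LeuT, with sodium and, if its site is conserved, chloride. Check that the protocol recovers a known substrate in a characterised relative, and whether your scores simply track molecular size.

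3. Some shifts may be noise or nonspecific. A shift of 0.6°C is marginal unless it exceeds three standard deviations of your controls. Aromatic compounds can distort the fluorescence and greasy ones can partition into GDN, so inspect the raw curves and run protein-free blanks. Glycine and alanine can give small nonspecific shifts in mitochondrial carriers at 10 mM. SLC6 proteins may differ, and some transport them, so if either is a hit, see whether it also stabilises relatives with unrelated substrates.

The quickest way to separate these is to rerun all eight from corrected stocks at 1, 3 and 10 mM, then test survivors with NaCl replaced by choline chloride. Shifts that vanish after correction were stock artefacts. Nonspecific shifts can grow with dose too, but dose-dependent shifts that also need sodium, especially stereoselective ones, are worth believing whatever they scored. Try potassium too, as some insect SLC6 transporters use it.

If nothing survives, screen the standard amino acids and monoamines regardless of score. Either way, finish with uptake or oocyte recordings, because inhibitors also stabilise and some substrates don't.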